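Cover the handle by which you grab a molecule, and the molecule seems to vanish. Think of nickel purification, where the handle is a histidine tag. Fuse a positively charged peptide to your protein, and it may wash through the column, fully soluble and still tagged. Perhaps the tag is buried, or perhaps the protein clumps.

Or think of testing whether a protein recognises lipids dotted on a membrane. Block that membrane first and real binding can fade away, possibly because large blocking proteins sit over the tiny lipid heads. Neither target has gone anywhere.

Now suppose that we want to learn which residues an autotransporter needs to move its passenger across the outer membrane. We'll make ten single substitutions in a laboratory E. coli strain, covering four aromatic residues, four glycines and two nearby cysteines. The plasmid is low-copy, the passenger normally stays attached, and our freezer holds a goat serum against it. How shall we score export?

Many of you will want to fix the cells and stain them. But then we're grabbing ten potentially different shapes by handles we've only tested on one, and a lost handle looks just like a lost molecule. Our epitopes are the tag and the lipid heads, and the mutation is what may conceal them. We'd list too many residues as essential. Detergent rescues the column and reordering rescues the lipid assay, but we can't wash away a mutation.

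Changing just one cysteine can leave cells completely dark with a polyclonal serum, though the passenger is outside, working, and normal on a Western. An altered fold is the likely reason. So we'll follow up dark cells with proteinase K, 20 µg/mL at 37°C, unfixed, timing it to remove wild-type passenger without touching a sensitive periplasmic control. We'll also stain for a distant triple FLAG tag. We declare a defect only when expressed protein shows no surface tag, isn't released, and survives the protease until we permeabilize the cells.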